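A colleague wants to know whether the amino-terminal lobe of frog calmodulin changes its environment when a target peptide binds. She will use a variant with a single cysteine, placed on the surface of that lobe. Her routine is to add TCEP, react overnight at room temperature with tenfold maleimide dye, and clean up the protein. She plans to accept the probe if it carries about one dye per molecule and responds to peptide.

A quick reading could credit one lobe with a signal that comes from dyes on both. Overnight exposure to excess maleimide labels amino groups, and amine-labeled protein can still respond to binding. Her cysteine might not even be available: in cytochrome b5 T70C, a disulfide dimer outlasts TCEP treatment but yields to DTT. Neither of her acceptance tests would expose this.

The most useful change is to start with 10 mM DTT for 30 minutes at room temperature. She should desalt thoroughly, since DTT consumes the dye, and immediately label with a fivefold excess for two hours at room temperature. Untreated and reduced, desalted aliquots on a nonreducing gel will show whether her calmodulin went into the reaction as monomer. Wild-type protein labeled alongside should remain nearly colorless. Low incorporation calls for another look at reduction and desalting, with dye and time held fixed.

I recommend the revised protocol, with the lobe assignment held back until tandem mass spectrometry of tryptic peptides finds dye on the cysteine and none on lysines or the amino terminus.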